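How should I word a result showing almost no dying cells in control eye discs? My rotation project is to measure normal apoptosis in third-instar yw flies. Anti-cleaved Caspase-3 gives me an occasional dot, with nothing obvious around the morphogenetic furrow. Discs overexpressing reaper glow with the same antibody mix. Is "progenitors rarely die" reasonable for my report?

**Accepted answer:** Stain your yw discs with anti-cleaved Dcp-1 before writing that. Use Cell Signaling's Asp216 antibody at 1:200, add phalloidin, and examine confocal stacks just anterior to the furrow. You may find a band of dying progenitors that Caspase-3 misses. Your glowing reaper control cannot rule this out, because detecting forced death does not demonstrate sensitivity to normal levels.

The band is not seen everywhere, and the discrepancy remains unexplained, so see for yourself. Another blank would not establish that every progenitor survives. It would support "Neither marker detected much apoptosis under these conditions."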